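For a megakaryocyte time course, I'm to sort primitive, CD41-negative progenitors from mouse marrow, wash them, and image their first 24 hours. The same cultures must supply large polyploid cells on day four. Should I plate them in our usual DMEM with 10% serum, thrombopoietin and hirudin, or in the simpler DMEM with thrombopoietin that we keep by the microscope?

Putting purified cells into growth medium for a day's imaging gives me pause, because a push to keep cycling can oppose a final step that needs cells to stop. With mature megakaryocytes fresh off a gradient, dropping serum can make more form proplatelets, apparently by holding them in G1, and marrow cells then manage without hirudin. Reports are mixed, so that use calls for a side-by-side check.

That conflict requires cells ready to make proplatelets, however, and my wells will have none. These progenitors still have their divisions and endomitoses ahead, and arrest now could limit ploidy. I'll use the usual medium, with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin.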